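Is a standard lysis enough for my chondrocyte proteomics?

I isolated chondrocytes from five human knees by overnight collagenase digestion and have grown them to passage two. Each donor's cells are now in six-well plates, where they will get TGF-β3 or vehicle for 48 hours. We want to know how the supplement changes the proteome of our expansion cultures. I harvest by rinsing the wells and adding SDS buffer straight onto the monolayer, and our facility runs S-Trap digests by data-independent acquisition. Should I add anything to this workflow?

Your workflow is fine as it stands.

Chondrocyte preparation does cause trouble when the aim is to measure proteins as they were in the joint. Living cells spend hours being digested out of cartilage and alter their proteins in response. For that purpose, you would fix the tissue in 0.1% paraformaldehyde for 2 hours at 4°C before adding enzymes.

You, however, put SDS straight onto the very cultures you want to describe. No digestion separates the state of interest from lysis, and the original isolation is history shared by the treated and control wells. Fixative would gain you nothing, so go ahead as follows.

1. Keep seeding density, serum lot and feeding times matched within each donor, and harvest that donor's treated and vehicle wells together.
2. Remove the medium and rinse quickly three times with cold PBS, because leftover serum proteins can mask cellular ones.
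3. Immediately add 5% SDS in 50 mM triethylammonium bicarbonate with protease inhibitors. Scrape the wells, and sonicate the lysate if DNA makes it viscous.
4. Clear the lysates by centrifugation, measure protein with an SDS-compatible assay such as BCA, and store them at −80°C until you have them all.
5. Take equal amounts of protein, then reduce, alkylate, acidify and load onto S-Trap columns in binding buffer. Wash, digest with trypsin at 1:10 by weight for 2 hours at 47°C, and elute.
6. Have the facility run the peptides in randomized order.
7. Compare normalized log2 intensities using tests paired by donor. Choose your thresholds beforehand, for example a 1.5-fold change and a Benjamini-Hochberg adjusted P below 0.05.

Report the result as the response of passage-two chondrocytes to TGF-β3, which is exactly what you set out to learn.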